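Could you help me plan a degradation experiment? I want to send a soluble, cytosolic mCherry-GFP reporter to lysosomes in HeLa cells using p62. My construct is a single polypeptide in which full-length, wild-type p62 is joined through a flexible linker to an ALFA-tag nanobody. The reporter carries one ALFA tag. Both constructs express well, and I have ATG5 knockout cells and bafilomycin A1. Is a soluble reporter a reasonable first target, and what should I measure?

Yes, go ahead. Soluble cargo becomes a concern when a degrader recruits p62 through a binder that breaks up its oligomers, which even a UBA binder can do. Your nanobody binds the reporter's tag, and p62 is attached by direct fusion, so no binder engages p62 and its PB1 domain can cluster the LC3-interacting motifs as usual.

Express the reporter with your fusion or with the nanobody alone. Score red-only puncta and measure full-length reporter by immunoblot. Then confirm that bafilomycin A1 and ATG5 knockout each prevent the loss.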